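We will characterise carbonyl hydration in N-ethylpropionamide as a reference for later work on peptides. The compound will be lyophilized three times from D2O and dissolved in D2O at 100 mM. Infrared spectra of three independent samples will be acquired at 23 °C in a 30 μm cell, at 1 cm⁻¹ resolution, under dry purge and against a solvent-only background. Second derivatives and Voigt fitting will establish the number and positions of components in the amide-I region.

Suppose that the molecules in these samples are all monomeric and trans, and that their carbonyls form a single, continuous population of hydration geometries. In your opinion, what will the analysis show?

Consider what your molecule goes through. In D2O its NH soon becomes ND. During lyophilization this small amide may partly evaporate, so check the final concentration, although losses would change only the band's height. In the cell it remains deuterated and fully hydrated, exchanging hydrogen bonds on a picosecond timescale. That partly averages its carbonyl frequencies into one envelope.

Could its own vibrations split that envelope? Deuteration shifts several modes, and an overtone or combination could borrow amide-I intensity through Fermi resonance. A resolved doublet would need a close frequency match and a splitting approaching the linewidth, roughly 30 cm⁻¹. That is possible, but nothing given points to it, and the related N-methylacetamide shows essentially one band in D2O.

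The molecule's distribution of frequencies may also be skewed, whereas a Voigt profile is symmetric. A minor second component could therefore improve the fit, but mild skew should not create a separate second-derivative minimum.

I expect one broad, slightly asymmetric band at roughly 1615–1625 cm⁻¹, with one dominant second-derivative minimum. Do not assign an extra Voigt component to another hydration state. If a reproducible shoulder appears, use carbonyl carbon-13 labelling to test for resonance, since that would detune it.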